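A microscopic step in a warm film of long-chain polystyrene slowly flattens under surface tension. On a nonstick coating the film also slides, which hastens the flattening. An analysis that sets sliding to zero still matches the profile, but does so by reporting a viscosity several times too low.

In general, a good fit can conceal a wrong assumption, because the estimated quantities shift to cover for it.

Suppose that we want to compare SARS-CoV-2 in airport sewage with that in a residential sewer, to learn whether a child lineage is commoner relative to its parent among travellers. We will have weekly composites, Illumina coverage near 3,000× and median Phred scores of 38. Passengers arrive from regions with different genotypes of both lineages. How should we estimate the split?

Giving each lineage one barcode would amount to setting its internal diversity to zero, as the film analysis does with sliding. Extra mutations are then the neglected motion, and lineage abundance is the viscosity that shifts. Parent genomes sharing a child mutation could make the child look imported. The direction depends on the genotypes present, so errors at the two sites need not cancel.

Barcode fitting can trade abundance between neighbours even when coverage and bootstraps look excellent. The film can be calibrated on bare silicon, but one sewer cannot calibrate another, so resolve the genomes within each sample:

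1. Obtain a complete, global mutation-annotated tree covering the sampling weeks, with lineage labels and inferred ancestors.
2. Run WEPP to select and fit haplotypes, masking bases below Phred 20 and alleles below 0.5%.
3. Check whether indistinguishable haplotypes span parent and child, and pool the two if so.
4. Otherwise, sum by lineage and compare sites.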